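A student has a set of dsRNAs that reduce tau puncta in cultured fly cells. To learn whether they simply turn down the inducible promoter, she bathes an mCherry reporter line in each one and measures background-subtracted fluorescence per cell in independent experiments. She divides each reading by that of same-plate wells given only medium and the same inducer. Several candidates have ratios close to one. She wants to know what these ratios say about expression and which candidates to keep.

Start with what produces a reading. Let N be the fluorescence of an undisturbed, induced cell, and let p be a plate factor covering illumination and induction strength. A candidate that leaves a fraction h of normal expression gives pNh. Reference wells that leave a fraction c give pNc. Their ratio is therefore

R = pNh / pNc = h/c.

The plate factor cancels, but any effect of the reference treatment stays. Accepting R ≥ 1 − t, for a tolerance t, means accepting h ≥ c(1 − t), so

largest accepted loss = 1 − c(1 − t).

This matters when the reference is a foreign-gene dsRNA, which can silence a host gene through a short match and push c below one. If c were 0.75, a candidate with R = 1 would have lost a quarter of its expression. Replication would not expose the error, because every replicate shares c. Such a reference needs checking against untreated cells and an unrelated dsRNA.

Here, however, the reference wells received only medium and inducer. They contain no dsRNA to silence anything, and they are the very condition that defines N. Thus c = 1, R = h, and the largest accepted loss is simply t. Her ratios can be read as they stand, and she proceeds in the ordinary way.

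1. She titrates the inducer in the tau line to find the smallest expression drop that reduces puncta, and chooses t below it.

2. She averages R across experiments and attaches a confidence interval.

3. She keeps candidates with R ≥ 1 − t, repeats borderline ones, and ranks them by distance from one.

4. She confirms each in both lines with a non-overlapping dsRNA, to tie the effect to the intended gene.

Candidates with tight intervals around one have left reporter expression essentially unchanged.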